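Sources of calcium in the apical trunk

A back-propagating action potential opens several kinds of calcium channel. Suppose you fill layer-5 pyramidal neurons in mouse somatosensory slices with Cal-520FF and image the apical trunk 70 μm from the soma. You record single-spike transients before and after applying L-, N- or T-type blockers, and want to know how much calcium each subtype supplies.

The fraction 1 − drug/control approximates a subtype's share only if block is selective and the local spike stays unchanged. Here, ML218 plus NNC 55-0396 shrinks the spike, so losing about a third of the calcium does not establish substantial T-type influx. N-type block removes BK potassium channel activation, widening the spike and actually raising calcium.

For each blocker, image voltage at the same site with identical drug delivery. Load JPW1114 for 30 minutes, repatch without dye, record at 20 kHz, correct bleaching and average about four trials in each of 8–10 cells. Compare heights, align peaks, and test drug-minus-control differences against baseline noise at 0–0.5, 0.5–1 and 1–2.5 ms after the peak.

If calcium rises or the spike widens early, block BK with 1 μM iberiotoxin, add the blocker, and calculate 1 − both/iberiotoxin. A switch to a reduction supports coupling, though the value describes a broadened spike. If the spike shrinks, leave the share unresolved and try an unrelated blocker.

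Laboratories report mixed results, so check the size and direction of these effects in your preparation.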